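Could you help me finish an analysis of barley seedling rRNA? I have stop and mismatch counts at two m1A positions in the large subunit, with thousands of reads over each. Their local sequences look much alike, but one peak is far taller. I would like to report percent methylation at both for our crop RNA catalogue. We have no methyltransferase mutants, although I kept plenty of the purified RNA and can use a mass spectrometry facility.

Each peak reflects occupancy multiplied by the chance that reverse transcriptase stops or miscopies there. Methylated molecules copied correctly are invisible, and similar local sequences do not guarantee similar losses. Your shorter peak could therefore belong to the more methylated position.

1. Combine the arrest fraction a and read-through mismatch fraction m as s = a + (1 − a)m. Estimate background with an unmodified transcript, remembering that this cannot establish which modification is present.

2. If the marks are m1A and cDNA recovery is unbiased, list each as between corrected s and 100%, without ranking them.

3. Obtain the catalogue values from your saved RNA. Isolate a fragment containing each site, digest it, and identify and quantify m1A by LC-MS with an isotope-labelled internal standard. Occupancy is m1A/A multiplied by the fragment's adenosine count, with roughly 10% error. Check the sum against intact rRNA.

Short oligonucleotide calibrations may not transfer to native RNA. Evidence for unequal detection is sparse, so check it in barley by comparing s/occupancy between your sites.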